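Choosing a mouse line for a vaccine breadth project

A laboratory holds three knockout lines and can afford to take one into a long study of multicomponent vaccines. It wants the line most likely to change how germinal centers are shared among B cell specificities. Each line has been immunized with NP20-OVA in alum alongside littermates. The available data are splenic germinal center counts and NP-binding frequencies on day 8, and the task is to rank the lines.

The ranking requires an immunization in which dominance has room to move. At about 17 or more NP per OVA, avidity favors NP so heavily that OVA binders barely appear. A line with exaggerated dominance may therefore look normal and be discarded.

Prepare lighter conjugates by reacting NP-OSu with OVA at 1:1, 5:1 and 10:1 molar ratios. After dialysis, estimate loading as (A430/4230)/(A280/30590). Pilot each batch in wild-type mice, keeping one that favors OVA (near 3 NP) and one that favors NP (near 9). Both populations must be readily measurable with each.

Immunize every line and its controls with each preparation. On day 8, stain germinal center B cells with NP-PE and OVA tetramers in parallel tubes. Divide each animal's normally dominant frequency by its subdominant frequency, and report both frequencies, their sum and germinal center size.

Prefer a line whose ratio changes consistently under both conjugates. One that always favors the same antigen may simply have an altered repertoire. This approach rests on one gene at day 8, so later breadth must be measured directly.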